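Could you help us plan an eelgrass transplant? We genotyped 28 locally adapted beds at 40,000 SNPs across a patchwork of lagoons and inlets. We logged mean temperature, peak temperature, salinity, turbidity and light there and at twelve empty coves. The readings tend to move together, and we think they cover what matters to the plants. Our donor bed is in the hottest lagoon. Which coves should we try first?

Give each of your five standardized variables its own latent factor mixed model, and join the effect sizes into a 40,000-by-5 matrix, B. Then take each cove's scaled differences from the donor, d, and compute the geometric offset dᵀBᵀBd/40,000. Start planting where it is lowest.

Resist fitting all five together. Your 28 beds cannot cleanly distinguish overlapping influences, and the resulting error will probably distort rankings more than the repeated counting in separate fits. That expectation rests on simulation, so refit without each bed and see whether your best coves stay on top.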